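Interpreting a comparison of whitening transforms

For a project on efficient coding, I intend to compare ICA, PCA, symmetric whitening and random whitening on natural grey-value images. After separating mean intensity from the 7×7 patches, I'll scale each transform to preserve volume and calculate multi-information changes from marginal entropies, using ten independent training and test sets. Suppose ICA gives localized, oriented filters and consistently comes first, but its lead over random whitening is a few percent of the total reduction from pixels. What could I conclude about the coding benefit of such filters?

Because your transforms preserve volume, joint entropy is unchanged, so differences in summed marginal entropies give the multi-information changes directly. All four remove second-order correlations, and ICA's lead measures the extra gained by choosing the best rotation afterwards.

I did wonder whether 7×7 patches hand every method localization for free. However, random whitening filters still spread over all 49 pixels and mix orientations and scales, while ICA has room to form edge-like filters, so the contrast you want is present. Larger patches could widen the gap somewhat, but the strongest dependencies are between nearby pixels. Turning a few percent into a major share would take a severalfold increase from the weaker, distant ones, which seems unlikely.

You could conclude that localized, oriented filters give a consistent but small gain in linear redundancy reduction at this patch size, with decorrelation delivering nearly all of the reduction achieved. Redundancy reduction alone is therefore a weak explanation for that filter shape. Report the gap in bits per pixel as well as a percentage. The result does not mean that ICA's outputs are independent, since shared contrast fluctuations survive any rotation, and it leaves open benefits for nonlinear coding or other tasks.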